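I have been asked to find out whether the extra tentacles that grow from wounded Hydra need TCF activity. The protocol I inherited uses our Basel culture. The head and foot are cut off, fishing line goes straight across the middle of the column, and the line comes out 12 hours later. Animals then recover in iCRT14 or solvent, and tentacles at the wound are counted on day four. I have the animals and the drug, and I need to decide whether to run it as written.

A tentacle count can reveal inhibition only if the untreated animals would have grown tentacles, and that depends on strain and on what tissue remains. Basel and 105 form ectopic oral structures after this injury. AEP does not, although all three turn up Wnt genes. With AEP I could end up comparing zero with zero, and a qPCR check would give me no warning.

Our animals are Basel, so that problem is absent. Their heads and feet come off first, which removes the existing organizers. Would I need a second cut? If I were threading lengthwise for aboral heads, I would have to remove the oral half after 12 hours, because the regenerating oral end suppresses them. This wound is transverse and needs no such step. I will run the protocol as written.

1. I will amputate the head and foot and immediately pass the line across the middle of each column.
2. After 12 hours I will withdraw it and assign animals at random to 5 µM iCRT14 or 0.05% DMSO. The DMSO group is also my positive control.
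3. I will impale intact animals alongside them as the negative control.
4. In one more group without head and foot, I will withdraw the line at once. These should grow fewer ectopic tentacles, showing what wound duration contributes.
5. Four days after injury I will count ectopic tentacles on every animal, keeping the zeros and including everything from a lone tentacle to a complete head.
6. I will compare counts per animal between drug and solvent.

I will use the first batch to learn how often our stock responds and set the group sizes from that. If the controls behave and iCRT14 lowers the count, I can take the ordinary reading that the outgrowth depends on TCF.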